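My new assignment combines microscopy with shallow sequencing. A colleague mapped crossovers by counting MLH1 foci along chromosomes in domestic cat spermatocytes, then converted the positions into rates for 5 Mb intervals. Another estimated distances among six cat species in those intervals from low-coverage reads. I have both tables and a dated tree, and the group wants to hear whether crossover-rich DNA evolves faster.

My first impulse is to fit one line through all the intervals. But if foci crowd near the tips, and the tips also substitute slightly faster, that line could rise while the relationship inside the chromosome falls. Counting crossovers under a microscope does nothing to prevent this. I should be ready for trimming to flip the sign.

I will first plot distance against position for progressively older splits. If the fast regions lie away from the tips, trimming is the wrong tool. If the tips bend upward, I will compute each pair's distance–crossover covariance twice, for the full length and the central half, and try neighbouring cutoffs.

Next I will regress both sets on split time. Half of each slope estimates the covariance between substitution and crossover rates. Error bars will come from resampling blocks shared across pairs.

An increasingly negative interior would mean that crossover-rich intervals there evolve more slowly, plausibly through purifying selection, pending exon and GC checks. Other groups' findings vary, so I will inspect each chromosome and show both versions.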